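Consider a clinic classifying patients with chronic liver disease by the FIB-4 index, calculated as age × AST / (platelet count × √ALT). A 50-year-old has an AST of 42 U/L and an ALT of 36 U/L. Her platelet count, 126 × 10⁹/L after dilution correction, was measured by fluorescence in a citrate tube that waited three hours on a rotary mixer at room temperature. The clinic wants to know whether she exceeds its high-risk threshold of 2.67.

Direct substitution gives 2.78, but the platelet count needs attention first. Even gentle continuous rotation clumps platelets in citrate. Over three hours it roughly doubles the loss seen in a standing tube, to about 30%, so the customary allowance of 10–20% is too small. Neither fluorescence counting nor dilution correction recovers clumped platelets.

Estimate the fresh count as measured count / (1 − fractional loss). Here, 126 / 0.70 gives about 180 × 10⁹/L, which is probably normal, and the index becomes about 1.9. The high-risk classification could therefore arise entirely from handling.

Report the measured count, label the estimate as approximate, and defer classification until a fresh sample has been counted promptly. Individuals vary widely, and the allowance may not transfer to other mixers or analyzers.

Use EDTA for the repeat, since its counts barely change with rotation. If her platelets clump in EDTA, count citrate immediately or keep a magnesium sulfate tube upright and still. Although stable at rest, magnesium sulfate loses about as much as citrate after three hours of rotation.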